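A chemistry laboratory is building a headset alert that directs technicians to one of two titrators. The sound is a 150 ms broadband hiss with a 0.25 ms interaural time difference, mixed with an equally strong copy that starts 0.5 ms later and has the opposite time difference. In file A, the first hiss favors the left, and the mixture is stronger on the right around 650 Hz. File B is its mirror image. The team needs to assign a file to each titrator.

The delay D is twice the interaural difference T. Copies reach the leading side's ear D+T apart and the other D−T apart, so summation gives gains of 2|cos(πf(D±T))| at frequency f. If D equaled T, levels would consistently favor the lag. Here they favor it below 1 kHz, reverse until 3 kHz, and keep alternating, leaving little pull. Although long-term phase is neutral, timing during rising within-band envelopes favors the lead, plausibly explaining why listeners follow it. Assign A to the left titrator and B to the right, then confirm by listening.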